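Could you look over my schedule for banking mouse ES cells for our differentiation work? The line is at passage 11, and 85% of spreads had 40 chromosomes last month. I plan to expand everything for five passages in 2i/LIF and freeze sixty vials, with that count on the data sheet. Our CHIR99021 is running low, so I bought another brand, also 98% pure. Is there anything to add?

Test the new brand before expanding everything in it. In rat ES cells, changing CHIR99021 supplier can roughly double aneuploidy within a few passages, despite matching purity and normal growth. Whether mouse cells respond likewise is unestablished, so check directly.

Freeze your stock now and save the remaining old compound. Grow two halves of one vial, one per brand, for three passages or more, then karyotype about 55 coded spreads from each. Bank in the new brand only if euploidy meets your standard and the 95% interval for the difference excludes a loss you would reject. Otherwise, reorder the original and expand unexposed cells.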